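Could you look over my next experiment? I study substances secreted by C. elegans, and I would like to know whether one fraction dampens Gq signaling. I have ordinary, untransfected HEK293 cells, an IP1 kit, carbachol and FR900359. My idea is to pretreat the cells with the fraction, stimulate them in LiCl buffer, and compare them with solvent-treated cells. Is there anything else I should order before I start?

Run the experiment as you describe it, with the materials you have. Extra plasmids become important when a nematode Gαq is expressed in Gq/11-knockout cells. There the protein can remain silent with either the chaperone RIC-8A or extra M3 receptor, yet respond with both, so one supplies them together from the outset. Findings on this are mixed across laboratories, and you should pilot it if you ever express the worm protein. In your experiment, only the test fraction comes from a worm. The signal runs through the cells' own human Gq/11 and M3.

First, titrate carbachol up to 100 µM for 40 minutes at 37 °C, and calculate stimulated minus unstimulated IP1. Choose a dose that gives a clear but submaximal response. Next, test a dilution series of the fraction, with solvent and FR900359 controls, on three separate days. Give each treatment its own unstimulated wells, and check viability so that cell damage is not mistaken for inhibition. Confirm any decrease by calcium mobilization, and report potency separately for the two assays.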